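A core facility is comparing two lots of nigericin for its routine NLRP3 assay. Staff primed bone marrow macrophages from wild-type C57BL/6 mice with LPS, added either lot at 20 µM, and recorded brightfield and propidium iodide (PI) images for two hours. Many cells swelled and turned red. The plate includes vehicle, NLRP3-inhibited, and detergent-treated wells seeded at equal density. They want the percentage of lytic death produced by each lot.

The calculation follows from how a red nucleus arises. NLRP3 activates caspase-1, which cleaves gasdermin D (GSDMD). The resulting pores lead to swelling, PI entry, and lysis. Each swollen, red cell therefore contributes one lytic event.

The link between appearance and pathway can fail when functional GSDMD is missing. Nigericin may then swell cells whose apoptotic caspases are active, probably osmotically. Shape scoring in that case calls for 5 mM ATP and for timing a caspase-3/7 reporter against PI, since pyroptotic cells also activate the reporter. Findings vary between labs, so anyone using such cells should compare the triggers first.

These macrophages are wild-type, so nigericin is suitable and ordinary counting applies.

Let N(t) be the PI-positive count at time t, and let D be the count over an equal area of the detergent well. Detergent permeabilizes every cell, so D estimates the total. It follows that percent lysis = 100 × N(t)/D. Plot this for each lot, confirm that vehicle and inhibitor wells stay low, and compare the curves across replicates.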